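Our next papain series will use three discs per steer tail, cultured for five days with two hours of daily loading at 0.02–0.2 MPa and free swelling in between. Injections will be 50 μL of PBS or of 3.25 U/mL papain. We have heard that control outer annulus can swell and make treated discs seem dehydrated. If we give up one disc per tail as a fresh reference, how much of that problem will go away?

The fresh disc resolves which group moved. It neither prevents swelling nor identifies its cause.

1. Pilot fresh against PBS-cultured outer annulus in about five tails. Labs disagree on this effect, so our sample size must rest on our own controls.

2. Allocate each tail's discs randomly to day 0, PBS and papain, washing them alike. Process day 0 discs immediately, without injection or loading, to capture the starting state.

3. Harvest the others after overnight recovery, because water content changes over the loading cycle.

4. Weigh about 50 mg of each region at once, lyophilize to constant mass, and calculate 100 × (wet − dry)/wet. Keep regions apart, since little shift is expected inside the outer annulus.

5. Compare all three groups, accounting for tail and multiple comparisons. A rise in controls cannot be assigned to free swelling alone, as injection, loading and time could contribute.

6. Measure tissue and medium glycosaminoglycan to confirm digestion. Normal hydration does not show that tissue is unharmed, since papain might cause a loss that offsets swelling.

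Report both references, and reserve "dehydrated" for values below day 0.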